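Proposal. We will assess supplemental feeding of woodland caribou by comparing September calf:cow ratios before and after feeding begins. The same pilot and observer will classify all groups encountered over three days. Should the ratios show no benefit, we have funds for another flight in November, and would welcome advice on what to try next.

Review. Your fallback compares whichever animals turn up at different seasons. When a sample's membership shifts, the population can appear transformed. In dental plaque, old and modern samples contain different proportions of two related bacteria, and pooling them makes one species seem to acquire virulence genes. Your two types are cows with and without calves, and finding more of the former could make useless feeding look effective.

Caribou ratios can go up during autumn although calves keep dying, possibly because mothers enter visible groups later. A November gain would therefore be no conservative proof. Your next step should be to estimate the seasonal slope from archived surveys, allowing for year and herd. Adjust any November result to September using both confidence limits, add sampling error, and claim only a benefit that survives.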